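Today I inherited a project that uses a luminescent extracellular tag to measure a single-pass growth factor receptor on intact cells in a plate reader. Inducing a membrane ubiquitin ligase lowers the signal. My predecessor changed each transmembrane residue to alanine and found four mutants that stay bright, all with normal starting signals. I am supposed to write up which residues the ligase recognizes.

Those alanines might obstruct a ligase that needs no particular side chain there, and a plate reader cannot distinguish that from lost recognition. I should first make the entire hydrophobic stretch polyvaline, keeping its length, anchors, flanks and tail lysines. If it reaches the surface normally and dims like wild type upon induction, the replaced side chains are dispensable and the four hits probably interfere. If it stays bright yet responds to another ligase, a sequence requirement gains support. For now, I can write only that four substitutions are incompatible with downregulation.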